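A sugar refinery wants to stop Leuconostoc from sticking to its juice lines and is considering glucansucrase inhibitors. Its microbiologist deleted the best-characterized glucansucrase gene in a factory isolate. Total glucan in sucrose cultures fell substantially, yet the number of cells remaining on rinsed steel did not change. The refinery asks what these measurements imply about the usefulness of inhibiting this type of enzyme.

Test adhesion in a mutant of every glucansucrase copy before rejecting the family, including mutants that make normal amounts of glucan.

To see why, suppose two copies contribute amounts a and b, so that total glucan is G = a + b. Suppose adhesion is S = s + ua + vb, where s is the baseline and u and v describe how much each contribution matters. Measuring G says nothing about u or v.

If a is large and u is zero, deleting the first copy removes most glucan and leaves adhesion intact. If b is small but v is large, deleting the second barely changes glucan and reduces adhesion. An inhibitor of both lowers S by ua + vb, although the first knockout revealed only ua. The two PPK1s of Acinetobacter baumannii show such a split between polyphosphate supply and biofilm.

The procedure follows from the unmeasured term.

1. Search the isolate's genome by protein similarity, list other glucan-producing families, and establish which copy was deleted.
2. Measure glucan and adhesion separately for each mutant. If all adhere normally, combine deletions, since redundancy escapes this additive model.
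3. Match passage history and any colony variants, so that strain differences reflect genotype.
4. Treat parent and mutants with vehicle or an inhibitor verified against every purified isoform. Choose the dose from dose-response and growth curves.
5. Fit adhesion = genotype + treatment + genotype × treatment by two-way ANOVA with Tukey comparisons. The responsible mutant should resemble the treated parent and decline no further. Confirm that the assay could detect lower adhesion. Continued response indicates another target.
6. Complement that mutant and report conclusions by isoform and endpoint.

The concern fades if only one enzyme performs the reaction. Support is limited and differs among laboratories, so use these comparisons to check whether it applies to your isolate.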